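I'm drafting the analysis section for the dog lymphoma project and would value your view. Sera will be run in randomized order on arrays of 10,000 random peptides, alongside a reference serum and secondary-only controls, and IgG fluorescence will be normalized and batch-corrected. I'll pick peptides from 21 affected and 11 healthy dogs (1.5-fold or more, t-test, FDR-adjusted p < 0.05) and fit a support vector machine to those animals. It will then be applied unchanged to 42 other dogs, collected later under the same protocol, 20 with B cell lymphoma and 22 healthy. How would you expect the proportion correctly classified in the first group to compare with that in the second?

Let's begin with what a spot reports: how much IgG stays bound to that peptide. Lymphoma could change this, but so could breed, age, inflammation or a dog's exposure history. In the first group, we choose the peptides and fit the boundary using the very animals we then score, so both disease differences and individual quirks count in our favour. With many features and only 32 dogs, a support vector machine can usually separate them almost perfectly.

Now suppose there were no real difference. Usually nothing would pass our FDR and fold-change filters. If a few peptides slipped through, the training fit could still look impressive, but the 42 new dogs would score around 50%. Could a lucky set of animals rescue it? The standard deviation under chance is roughly eight percentage points, so 80% would be nearly four standard deviations away. Luck can move our estimate by ten points or so, but it is very unlikely to manufacture strong performance in an untouched group.

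What might hide a real signal? Later collection could introduce drift, although the shared protocol, reference serum and batch correction should keep that modest and make it visible. Training on about two affected dogs per healthy one may also tilt calls towards lymphoma, so we should report sensitivity and specificity separately.

We should therefore expect the first group to score higher, probably at or near 100%, and the second to score lower, though still well above chance if the signature is real. The size of that gap can't be known beforehand, and a moderate drop is normal. In the analysis section, label the first figure as training fit and make the second the primary result, with its confidence interval. For an internal estimate, add cross-validation with peptide selection repeated inside every fold.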